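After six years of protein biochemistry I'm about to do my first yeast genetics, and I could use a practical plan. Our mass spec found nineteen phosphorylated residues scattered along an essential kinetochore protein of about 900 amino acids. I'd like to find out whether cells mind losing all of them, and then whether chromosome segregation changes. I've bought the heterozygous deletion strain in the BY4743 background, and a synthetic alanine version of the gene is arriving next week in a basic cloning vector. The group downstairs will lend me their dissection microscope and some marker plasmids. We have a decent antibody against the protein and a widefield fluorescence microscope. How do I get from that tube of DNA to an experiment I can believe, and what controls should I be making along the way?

I'd aim for a marked allele at the native locus, sequenced in the final haploids. Assemble the alanine gene with about 500 bp of native flank on each side and a marker such as LEU2 beyond the terminator. Build an identical wild-type control and sequence both.

Transform the linear fragments using lithium acetate, and select Leu-positive colonies that have lost G418 resistance, meaning you replaced the deletion. Confirm both junctions and keep several independent clones. Even correct integrants can lose scattered substitutions, possibly by repair from the wild-type chromosome, making a harmful allele look healthy.

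Sporulate in 1% potassium acetate with required supplements for five to seven days at 25°C, since this background is slow. Dissect about twenty tetrads each. The original heterozygote should give two G418-sensitive survivors. Two viable, always Leu-negative spores suggests lethality, so sequence the diploid's integrated allele. Four viable spores with LEU2 segregating 2:2 means cells tolerate whatever integrated, so sequence the whole gene from Leu-positive haploids and check all nineteen sites.

If sites keep reverting, put the allele with its native promoter on a CEN plasmid, transform the heterozygote, and dissect for G418-resistant spores carrying it. Resequence, and compare with wild type on the same vector.

If the complete mutant is viable, compare several segregants with marked wild type by western, and by spotting at 16, 30 and 37°C and on 10 to 15 µg/mL benomyl. Then cross in a GFP-marked centromere and a spindle pole marker, release from G1, and score at least 200 anaphases blind in each of three experiments. Also cross to a mad2 deletion, since the checkpoint can hide defects.

If it's lethal, check expression, then image after depleting a degron-tagged wild-type copy.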